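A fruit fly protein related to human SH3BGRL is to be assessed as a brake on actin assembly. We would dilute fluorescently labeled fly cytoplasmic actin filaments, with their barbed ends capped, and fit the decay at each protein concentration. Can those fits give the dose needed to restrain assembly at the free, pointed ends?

Ordinarily one reuses the decay midpoint, but that assumes equal inhibition of addition and loss. At inhibitor dose c and monomer concentration M, net growth is a(c)M − b(c), where a describes addition and b loss. Dilution makes M small, leaving a(c) essentially unmeasured.

On skeletal muscle actin, human SH3BGRL inhibits growth at roughly a hundredth or less of its loss-slowing dose. The fly system need not match, but a similar gap would hide a strong brake. Therefore add labeled monomers to barbed-end-capped seeds, titrate from low nanomolar upward, and measure initial slopes. Report both half-maximal doses if they differ, and choose by growth.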